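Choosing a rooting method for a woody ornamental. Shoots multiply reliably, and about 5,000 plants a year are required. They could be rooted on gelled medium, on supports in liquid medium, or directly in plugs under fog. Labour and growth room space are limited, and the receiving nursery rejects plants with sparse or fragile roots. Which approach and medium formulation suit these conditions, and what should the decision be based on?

I'd root directly in plugs under fog, which saves a sterile transfer, frees growth room space and usually gives tougher, better branched roots.

Give shoots a final passage on low cytokinin, then dip 3 to 4 cm cuttings in 1,000 mg/L IBA for five seconds. Stick them in peat and perlite at 22 to 24°C, reducing humidity once roots form.

If rooting is poor, first give them a week on gelled half-strength MS or WPM with 2% sucrose and 1 to 3 mg/L IBA. Supports in liquid suit shoots that cannot survive fog unrooted, while full rooting on gel comes last because washing damages roots.

Trial about 60 shoots per method and decide on cost per plant the nursery accepts. At 80% acceptance, you need 6,250 shoots annually.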